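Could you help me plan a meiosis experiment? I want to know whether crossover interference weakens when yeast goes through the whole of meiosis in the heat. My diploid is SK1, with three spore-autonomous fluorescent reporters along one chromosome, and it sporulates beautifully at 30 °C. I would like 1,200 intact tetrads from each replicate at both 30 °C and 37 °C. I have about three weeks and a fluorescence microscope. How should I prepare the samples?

The standard route is to shake cells in liquid potassium acetate, but at 37 °C that leaves nearly all SK1 cells unsporulated. It is then tempting to retreat to a cooler setting or a brief heat treatment. Keep your temperature and sporulate on agar, where you can expect the large majority to form asci.

1. Pour plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Make enough for both temperatures, because liquid controls would confound heat with method.
2. Start 5 mL YPD cultures from three or more separate colonies and grow them overnight at 30 °C. Skip acetate pregrowth.
3. Spin gently for two minutes, take up each pellet in 450 µL sterile water, and spread 150 µL on each plate.
4. Put one plate from each culture at 30 °C and another at 37 °C for ten days. Harvest earlier only if your own time course supports it.
5. Lift a quarter of the lawn into 1 mL water with a bent tip, collecting more as necessary. Do not digest the asci, and finish scoring within three days.

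Before imaging, make two counts of at least 200 cells. Efficiency is asci / (asci + unsporulated cells), but this includes asci with only one or two spores, which heat can make commoner. Base your workload on the four-spored fraction of all cells. Should that be 0.3, your 1,200 tetrads will require about 4,000 cells.

Verify that every reporter segregates 2:2, since a spore that loses its signal can pass for a recombinant. Dissect roughly 24 tetrads per temperature for viability, bearing in mind that this says nothing about incomplete asci.

This advice rests on few strains, and many other backgrounds fail at 37 °C even on agar. Compare tetrad yields both ways before extending it.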